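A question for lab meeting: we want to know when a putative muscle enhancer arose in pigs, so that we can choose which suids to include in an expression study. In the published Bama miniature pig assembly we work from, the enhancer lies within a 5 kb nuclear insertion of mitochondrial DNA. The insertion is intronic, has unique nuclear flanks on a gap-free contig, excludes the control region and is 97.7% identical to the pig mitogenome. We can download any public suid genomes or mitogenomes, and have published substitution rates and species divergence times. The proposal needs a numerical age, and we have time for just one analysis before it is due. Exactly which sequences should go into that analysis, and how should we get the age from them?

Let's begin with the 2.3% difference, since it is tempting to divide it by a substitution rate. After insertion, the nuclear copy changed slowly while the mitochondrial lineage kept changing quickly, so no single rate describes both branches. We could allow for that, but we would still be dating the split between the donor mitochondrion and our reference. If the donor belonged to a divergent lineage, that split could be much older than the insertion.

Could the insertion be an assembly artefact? Its location is well supported, but its internal bases are a separate matter. Five kilobases is much longer than a short read, so reads from the middle have no flank to identify them as nuclear. Plentiful reads from real mitochondria could have been used to correct that stretch, erasing the very differences we want to count. We would then underestimate the age and perhaps omit suids that carry the enhancer.

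I cannot tell from one assembly whether this occurred. Separately assembled pigs offer a test, since their copies should differ very little. Agreement would support 97.7%, whereas clearly lower identities in close relatives would make Bama suspect.

Your one analysis should therefore align the complete orthologous insertion, located by its flanks, from several independent pig and wild boar assemblies and other suids, alongside suid mitogenomes. Read off each copy's mitochondrial identity and use only the corroborated sequence for dating. Calculate its Kimura distance from the pig mitogenome and divide by the sum of the nuclear rate and the mitochondrial rate for that segment. Give a range, checking that it fits the species distribution. I am fairly confident in the approach, though it dates the DNA's arrival only roughly, and enhancer activity could be younger.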